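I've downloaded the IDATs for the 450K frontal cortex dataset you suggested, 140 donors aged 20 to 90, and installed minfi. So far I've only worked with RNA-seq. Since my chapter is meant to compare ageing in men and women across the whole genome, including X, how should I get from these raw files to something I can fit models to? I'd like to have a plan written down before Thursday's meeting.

Use minfi to build a filtered, noob-normalized matrix of CpGs by donors, then fit it in limma much as you would RNA-seq, without voom. Model M values (log2 methylated to unmethylated ratios) and report effects as beta values (roughly the fraction methylated).

- Import with read.metharray.exp() and attach age, sex, slide, position, postmortem interval and diagnosis. Plot age against sex and slide now to expose confounding.
- Run detectionP() and drop samples with more than about 5% of probes above p = 0.01. Check conversion controls with qcReport(), and look for duplicate donors with getSnpBeta().
- Normalize with preprocessNoob(), which works within samples and so preserves sex differences. Follow with mapToGenome() and getSex() to catch mislabelling. If technical variation remains strong, preprocessFunnorm() is a good sex-aware alternative.
- Remove probes failing in over 5% of donors, judging Y in men only. Apply dropLociWithSnps() and a cross-reactive list, such as Chen 2013 or the Zhou mask, because autosomal probes that also bind X or Y create false sex effects. Count SNP removals by chromosome, since X coverage varies and Chen's separate SNP list has no X entries. At allele frequencies above 1%, expect roughly 150 to 180 on X, and use Zhou's SNP mask if you get far fewer. Skip the customary step that discards sex chromosomes, then extract getM() and getBeta(). Expect roughly 400,000 to 440,000 probes.
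- Estimate neuronal proportion by running estimateCellCounts() on the raw object, with compositeCellType = "DLPFC" and cellTypes = c("NeuN_neg", "NeuN_pos"). This needs FlowSorted.DLPFC.450k. Composition can change with age, so report results with and without it.
- Fit ~ age * sex + neuronal proportion + technical covariates, with age centred and PCA guiding the covariates. The interaction tests whether ageing differs by sex. Control FDR at 5%, then use DMRcate for regions.
- Fit X within each sex, since X inactivation changes baselines and variances, and compare slopes directly. Fit Y in men only.

For Thursday, flag that 140 donors should reveal plenty of age effects but only large interactions, so name a replication dataset too. Try importing six samples beforehand to catch missing manifest and annotation packages, and remember that the coordinates are hg19 when matching to RNA-seq.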